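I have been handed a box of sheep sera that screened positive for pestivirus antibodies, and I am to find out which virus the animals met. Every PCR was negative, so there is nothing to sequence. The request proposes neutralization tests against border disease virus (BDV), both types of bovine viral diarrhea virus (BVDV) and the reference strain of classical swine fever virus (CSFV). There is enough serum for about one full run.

I should put genotype 2 CSFV into that run beside the genotype 1 reference, ideally as both Diepholz and Catalonia01, since one serum can neutralize them quite differently. I will also request the Italian ovine pestivirus and use two BDV strains, one of them local.

My reason is that a single strain cannot speak for all of CSFV. Antibodies to its ovine relative can reach the thousands against genotype 2 while falling below the BDV titer against genotype 1. I could therefore write down border disease and never see a CSFV result high enough to prompt a second look.

I will titrate everything side by side to endpoint, keep each serum's best titer per species, and divide the largest by the next. I want at least fourfold, consistently across animals. BDV has to beat genotype 2 as well. If genotype 2 leads BDV and BVDV by that much, I will suspect the ovine relative and ask the veterinary authority to exclude swine fever.

The pattern rests on little evidence, so I will request placentas at lambing for sequencing.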